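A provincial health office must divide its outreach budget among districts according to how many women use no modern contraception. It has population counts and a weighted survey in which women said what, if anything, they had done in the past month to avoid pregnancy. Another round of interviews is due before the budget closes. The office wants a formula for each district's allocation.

A user enters the data only by reporting her use. If a share p use modern contraception and a fraction s of them volunteer it, the survey measures ps. Among N women, it therefore mislabels Np(1 − s) as modern nonusers. Because s varies locally, the error does not cancel between districts. Even implant and injectable reports can double in some places when those methods are named.

Next round, therefore, describe and ask about every unmentioned method with every woman, keeping the same month and recording both answers.

With classes fixed beforehand, let M, T and C be the weighted shares using modern only, traditional only and both. Prompting raises modern prevalence by ΔM + ΔC. Expect this to exceed the traditional gain under most-effective-method coding, ΔT, and possibly rival the any-use gain, ΔT + ΔC.

Allocate in proportion to N(1 − M − C) after prompting, showing the unprompted allocation alongside. Evidence is mixed and prompts can overcount, so pilot locally and check large jumps against insertion or injection dates.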